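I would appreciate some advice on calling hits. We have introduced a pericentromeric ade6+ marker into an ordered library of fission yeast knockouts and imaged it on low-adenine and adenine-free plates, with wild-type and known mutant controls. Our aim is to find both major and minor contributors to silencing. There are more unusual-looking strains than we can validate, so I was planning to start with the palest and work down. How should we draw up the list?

In such screens, intermediate growth without adenine tends to be about fourfold richer in known silencing genes than intermediate colour, although both readouts catch strong defects similarly. Working down by paleness would therefore soon waste effort.

Grade your adenine-free colonies as strong, intermediate, slightly above wild type, or wild type. Advance everything in the first two grades regardless of shade, and add nothing merely for being pink. Support for this boundary is limited, so check that it captures your mild known mutants, and widen it if known genes appear in the third grade.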